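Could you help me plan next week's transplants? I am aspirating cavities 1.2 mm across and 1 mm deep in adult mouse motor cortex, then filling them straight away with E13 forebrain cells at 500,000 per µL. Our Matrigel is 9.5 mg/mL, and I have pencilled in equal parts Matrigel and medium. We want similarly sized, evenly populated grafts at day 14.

Dense fetal suspensions in small cavities can set below the usual firm-gel concentration. Replace your equal parts with 10 µL Matrigel plus 40 µL cold medium, about 1.9 mg/mL, and use enough to reach your cell density. Fill once bleeding stops, and wait 10-30 minutes before sealing. Even 1:2 or 1:3 risks erratic sizes and gaps along the wall, while 1:5 sacrifices area but might improve vascularization. This does not hold in every lab, so run 1:3 and 1:5 alongside your 1:4 and inspect size, borders and vessels at day 14.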